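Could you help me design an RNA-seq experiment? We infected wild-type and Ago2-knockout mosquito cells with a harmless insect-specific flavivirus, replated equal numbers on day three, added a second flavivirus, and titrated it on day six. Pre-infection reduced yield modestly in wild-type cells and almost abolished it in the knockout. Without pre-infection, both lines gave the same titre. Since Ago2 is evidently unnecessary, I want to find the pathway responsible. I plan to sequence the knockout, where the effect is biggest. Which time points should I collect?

Your biggest effect is in the line least able to control the first virus, and nobody has assessed those cells after day three. Without RNA interference (RNAi), a harmless virus can become severely cytopathic. Damage is the leading untested explanation for the low yield, so you could spend your budget sequencing dying cells.

Equal replating cannot prevent later injury, and your challenge-only controls never met the first virus. Ago2 also remains a candidate, because the knockout could have lost normal exclusion while damage lowered the titre anyway.

1. Before ordering libraries, give each line the first virus alone or mock inoculum. Replate as before and follow them through day six. Injury may only begin around days three to four.

2. Photograph the cells and run MTT on parallel wells daily. Within each line, calculate viability as 100 × infected signal / mock signal. This reflects both cell number and metabolism.

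3. Repeat the challenge alongside at matched densities. Report log10(challenge-only titre / pre-infected titre) beside viability, flagging titres near the detection limit.

4. Include an unrelated challenger. Suppression confined to damaged cultures suggests a nonspecific effect, although healthy cells can also exclude unrelated viruses.

5. Let viability decide the design. If both lines stay comparably healthy, sequence both. If the knockout deteriorates, record Ago2's role as unresolved and sequence infected and mock wild-type cells at challenge and shortly afterwards.

6. Add persistently infected cultures once growth, appearance and titres settle. Allow 10–30 passages, which the knockout may not survive. These cultures also make less virus, so they do not isolate damage.

7. Test RNAi in wild-type cells using first viruses with and without sequence shared with the challenger. Any advantage should vanish with an unmatched challenger, and 21-nucleotide RNAs should map to both strands of the shared region.

The evidence for this damage effect is narrow and correlational, so let your own time course guide the spending.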